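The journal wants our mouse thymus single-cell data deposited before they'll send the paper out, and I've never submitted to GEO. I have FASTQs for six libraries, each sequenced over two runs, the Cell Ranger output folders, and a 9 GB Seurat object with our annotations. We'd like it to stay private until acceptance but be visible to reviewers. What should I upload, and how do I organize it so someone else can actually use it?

Upload the FASTQs, the Cell Ranger count matrices and a cell annotation table, with the Seurat object as an optional extra. GEO passes the reads to SRA for you and supports private reviewer access. Start now, as processing can take a week or more.

Create an NCBI account and GEO submitter profile, then download the current high-throughput sequencing metadata spreadsheet. Enter six samples, one per library, with both runs' FASTQs listed under the same sample. Include R1 and R2, plus index reads if you have them, and give each run and lane's set its own row in the paired-end section. Keep them gzipped and unmerged. The two runs may have produced identical filenames, so add a run identifier before calculating MD5 checksums.

For each library, supply the filtered matrix as either an H5 file or the barcodes, features and matrix files, prefixed with the sample name. Include the raw matrices too, so others can redo cell calling and ambient correction. You can skip the BAMs. Record the strain, age, sex, sorting strategy, 10x chemistry, reference and software versions. If you used hashing, include the tag assignments and feature reference.

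Export a compressed CSV with one row per cell, giving its Seurat cell name, original barcode, library, condition, cluster, cell type and UMAP coordinates. Check that it joins back to the matrices, because merging in Seurat changes cell names. If you include the object, remove the scaled data from a copy to shrink it, keep the embeddings, and save it as an RDS. Explain the columns, filtering and Seurat version in a short README.

Transfer everything in one folder to your GEO FTP space, then submit the spreadsheet with a release date comfortably beyond review, which you can change later. Once you have the GSE accession, generate a reviewer token from its page and send both to the editor. Citing the accession in a preprint can trigger release, so leave it out of any you post.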